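A chemist would naturally assume that a bulky base keeps out of a coupling reaction. Yet when iodine is used to join a thiourea to a secondary amine, the base tetramethylpiperidine, itself a secondary amine, captures some of the reactive intermediate. Side products accumulate, and the intended partner yields less.

A microbiologist might likewise expect lush growth to display a response best. But pigment induced by a distant bacterium barely shows in a dense fungal mat, possibly because each cell receives too little inducer. Contact then seems necessary when it isn't.

In both cases, a poor showing may reflect how many takers share one supply.

**Exercise**

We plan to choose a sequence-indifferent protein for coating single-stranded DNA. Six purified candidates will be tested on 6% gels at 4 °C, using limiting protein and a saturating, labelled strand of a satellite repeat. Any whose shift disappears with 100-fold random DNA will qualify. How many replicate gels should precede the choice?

**Solution**

Replication cannot rescue this criterion. The protein is the fixed supply, like the intermediate or inducer, and random DNA is the extra taker. Even if it binds ten times more weakly than the probe, it leaves only 1/(1 + 100/10), or 9%, of the shift. A selective protein could qualify on every gel and then coat DNA unevenly.

Thinning the competitor, as one would thin the fungus, is only a partial cure, because the protein may prefer the strand that was never offered. Spend the replicates on direct affinity measurements. Immobilize each strand, the duplex and scrambles of matched length and composition for surface plasmon resonance, at about 60 response units each. Start with twofold protein steps from 50 to 800 nM, and accept a candidate as indifferent among these sequences only if its apparent dissociation constants are similar.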